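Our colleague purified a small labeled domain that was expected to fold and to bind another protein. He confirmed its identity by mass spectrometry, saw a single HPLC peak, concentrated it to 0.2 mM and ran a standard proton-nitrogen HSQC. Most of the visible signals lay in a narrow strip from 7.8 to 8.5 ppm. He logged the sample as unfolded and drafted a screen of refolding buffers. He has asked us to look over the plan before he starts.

The screen should wait until he has rerun this sample dilute and with CHAPS. His spectrum fits an unfolded chain, but it also fits a folded one that sticks to itself. As particles grow, lines from the ordered interior widen until they are lost, leaving flexible stretches and any denatured fraction to dominate. Neither of his quality checks would normally detect such noncovalent assemblies. He could spend weeks refolding good protein and get the same picture every time.

He should start by comparing his backbone peak count with the number of non-proline residues less one. A big gap would suggest broadening, allowing for overlap.

The essential experiment is to dilute some sample tenfold, to 20 μM, and record it with increasing CHAPS, for example at 0, 2, 5 and 10 mM. Temperature and pH must match throughout. Sensitivity falls in proportion to concentration and grows only with the square root of the scans, so equal sensitivity would cost a hundred times as many. He should book long runs and look close to the noise. He should also continue into detergent if dilution alone does nothing.

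At each point he should count both outlying and total peaks, then adopt the least detergent that gives close to a full set. Many new outlying peaks would mean that the preparation is probably folded and worth keeping, though any disulfides would remain unverified. Lingering intense central signals could mean that some aggregate survives. These conditions rest on little experience and may need adjusting, so light scattering would be a useful cross-check. If nearly all the peaks are present, sharp and still bunched, he should turn to disulfides, cofactors and construct ends.

Finally, a condition that improves the spectrum may impair binding. He should also record the ¹⁵N-labeled partner without detergent, before and after adding unlabeled domain in slight excess, and treat disappearing peaks as possible binding. A domain known not to bind, together with affinity measurements on constructs with and without his domain, will help separate recognition from stickiness.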